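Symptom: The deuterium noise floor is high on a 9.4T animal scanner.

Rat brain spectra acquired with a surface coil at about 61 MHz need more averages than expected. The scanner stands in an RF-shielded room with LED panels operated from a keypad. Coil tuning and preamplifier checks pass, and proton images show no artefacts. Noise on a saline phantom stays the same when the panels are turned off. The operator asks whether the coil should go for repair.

The keypad is the clue. It may merely command the LEDs to go dark while their drivers stay powered, so unchanged noise does not clear the lighting. Proton images test a different frequency.

**Test:** Before returning the coil, measure with the lighting circuit dead. Ask facilities to label its breaker, which may be among the technical room panels, and authorise switching. Verify that ventilation, oxygen and animal monitoring, communication and emergency lights are unaffected. Shut the RF door and collect phantom noise with the transmitter idle and gain and bandwidth constant. Rotate repeatedly through lit, keypad-off and breaker-off, inspecting spectra and standard deviations.

**Interpretation:** Divide the keypad-off standard deviation by the breaker-off value. Required averaging rises with the square of this ratio, so 1.4 would mean roughly double.

**Remedy:** If isolation reliably helps, keep the breaker off for prescans, calibrations and acquisition, restoring it before retrieving the animal. Otherwise the keypad is adequate. For remaining noise, check the door seal and equipment such as heaters. This remedy originates from one 7T room, so verify it here and after any lighting refit.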